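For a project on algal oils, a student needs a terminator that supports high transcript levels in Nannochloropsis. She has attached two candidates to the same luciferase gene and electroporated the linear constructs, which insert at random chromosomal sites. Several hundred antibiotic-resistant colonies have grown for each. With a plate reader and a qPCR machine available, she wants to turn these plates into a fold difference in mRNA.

Each colony arises from its own insertion event, which may leave the reporter active, broken or silenced even though the marker works. Let f be the fraction expressing and m their mean transcript level. With assay background b, mixed colonies give approximately S = f × m + b.

Mixing seems a good way to average out insertion sites. However, when f × m is small beside b for both terminators, their ratio approaches b/b, or one. Extra colonies leave f unchanged. She must instead find the expressers, using a sensitive luciferase assay that suffers less from background.

1. To estimate f, grow about 160 random colonies per construct in multiwell plates. Subtract parental luminescence, divide by chlorophyll fluorescence, and count those above background.
2. If most express with both constructs, ordinary pools may serve. If roughly a third or fewer do, keep the best five of each. Screening N colonies yields about N × f positives, so five requires about 5/f. Enlarge both screens equally if necessary, since a larger screen tends to find better clones.
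3. Expand the clones separately and retest them, as lost expression would lower f again.
4. Mix equal cell numbers and prepare DNase-treated RNA. Each mixture is one biological sample, so repeat with independent transformations.
5. Calculate ΔCq = transgene Cq − reference Cq, then ΔΔCq = test ΔCq − control ΔCq. With doubling each cycle, the fold difference is 2^(−ΔΔCq).
6. Combine the remaining colonies by construct, grow them, and measure luciferase. Report this unselected activity and f beside the fold difference, which describes only top expressers and omits clones making RNA without active enzyme.

The model rests on slender Chlamydomonas evidence, and results vary between laboratories. She should check it in Nannochloropsis by confirming that amplification is well clear of parental and no-reverse-transcriptase controls and that mRNA rises with activity in the same cultures.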